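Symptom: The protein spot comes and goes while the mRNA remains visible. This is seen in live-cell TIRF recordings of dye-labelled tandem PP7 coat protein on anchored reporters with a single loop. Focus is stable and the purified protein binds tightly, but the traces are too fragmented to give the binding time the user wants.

The likely cause is real dissociation. In cells, visits last only a few seconds despite nanomolar affinity, and new molecules reoccupy the loop. Joining the fragments therefore inflates dwell. Label sparsely, record about every 0.3 s, and fit individual on times with minimal gap bridging. Confirm that changing laser power has little effect and that a weaker loop shortens visits, although slight bleaching may still contribute. To score tethering, use fuller labelling and separate 5 min movies at 2 s intervals, counting each mRNA that colocalises for 8 s at least once.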